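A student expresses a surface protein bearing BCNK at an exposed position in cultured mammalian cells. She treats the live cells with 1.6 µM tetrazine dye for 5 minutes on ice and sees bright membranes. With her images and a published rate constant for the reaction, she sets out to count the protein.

**Can she calculate the fraction labeled?**

No. Cells depart from solution kinetics: labeling surges for 1-2 minutes, then creeps, reaching roughly 20% under her conditions.

**Should she push the reaction harder?**

No. Added dye, time and heat yield progressively less, and excess dye can harm cells.

**What should she do?**

She should measure it, especially since findings vary between laboratories. Using a cytoplasmic eGFP fusion, she calibrates eGFP and BCNK-reacted dye brightness by fluorescence correlation spectroscopy. Each channel gives N = mean counts / (pixel dwell time × brightness), and the labeled fraction is N(dye) / [N(eGFP) / 0.8].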